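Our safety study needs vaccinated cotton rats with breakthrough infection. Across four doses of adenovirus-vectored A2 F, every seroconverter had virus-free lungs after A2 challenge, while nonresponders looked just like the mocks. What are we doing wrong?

Probably nothing. Matched lung protection is nearly all-or-none, and raising the inoculum tends just to add background alveolitis. I'd combine two changes, since either alone gives little breakthrough.

- Challenge with RSV B Wash 18537 at the usual 10⁵ pfu, since A2 F protects less completely across subgroups. Confirm good replication in mocks first.
- Pilot two- to threefold steps for a dose that seroconverts about three quarters of animals. For Ad26 prefusion F, start around 2×10⁵ to 6×10⁵ particles, favoring the low end, though your window may differ.

Size groups from the pilot's fraction of seropositive, infected animals, and analyze those separately. Measure prechallenge binding and neutralizing titers, keep a protective-dose group, and include prior-infection controls plus formalin-inactivated RSV to show you can detect enhanced pathology.

Alternatively, wait three to six months after a single dose for immunity to wane, although that is slow and may not suffice. Noses often break through while lungs stay clear, though that won't replace lung breakthrough for assessing enhanced disease.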